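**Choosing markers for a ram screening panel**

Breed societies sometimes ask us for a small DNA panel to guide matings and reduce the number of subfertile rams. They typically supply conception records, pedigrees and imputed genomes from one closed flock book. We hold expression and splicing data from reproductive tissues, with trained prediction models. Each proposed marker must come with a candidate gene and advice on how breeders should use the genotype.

1. **Use recessive GWAS statistics in both S-PrediXcan and colocalization for loci that act recessively.** Do this even though our models are trained on dosage, because one allele copy can change splicing while two are needed to impair fertility. At 20% allele frequency, additive testing sacrifices about two thirds of a recessive chi-square signal, so useful markers may never reach the panel.

2. **Generate three scans.** Code reference homozygote, heterozygote and alternate homozygote as 0/1/2, 1/0/0 and 0/0/1, since either allele could be harmful. Use a mixed model with a genomic relationship matrix to handle kinship. Require minor allele and tested homozygote frequencies above about 0.5% to avoid unstable estimates.

3. **Merge the recessive scans and compare.** Take the lower P value per variant and change the sign of 1/0/0 effects to align alleles. Use this file where its peaks are stronger, and additive results where they fit better. Leave nonsignificant variants in, because both tools need them.

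4. **Score splicing and expression, since either may carry the effect.** S-PrediXcan combines dosage weights w, GWAS scores z and standard deviations σ as Z = Σ w·z·σ(variant)/σ(prediction). Set separate Bonferroni thresholds for genes and intron clusters.

5. **Demand colocalization, because gene P values are approximate.** Run coloc.abf at peaks with P < 5×10⁻⁸ and require PP.H4 above 0.8. Match windows to the breed's linkage disequilibrium, taking the cattle value of ±5 Mb only as a guide.

6. **Check inflation away from peaks.** Choosing between codings overstates significance, and this procedure's calibration has not been established.

7. **Verify each marker before advising breeders.** Conditioning on the best colocalized variant should remove the peak. Plot fertility and the RNA phenotype by genotype. If only homozygotes suffer, advise against mating two carriers. List all candidate genes when linkage leaves several unresolved.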